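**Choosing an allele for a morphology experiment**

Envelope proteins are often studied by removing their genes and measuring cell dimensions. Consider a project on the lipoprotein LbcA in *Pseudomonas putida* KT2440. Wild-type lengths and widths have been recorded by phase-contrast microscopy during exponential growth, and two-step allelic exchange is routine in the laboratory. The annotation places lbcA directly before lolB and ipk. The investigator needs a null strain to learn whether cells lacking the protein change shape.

The first choice here is a permanent replacement with aacC1, transcribed toward lolB. Include the cassette's promoter, omit any terminator, and spare the ribosome-binding site and start codon of lolB. Omega interposons are unsuitable because they block transcription, and later excision of the marker would remove a promoter that the cells may need.

The customary in-frame deletion protects translation but can discard internal promoters or shorten the life of the message. Since lolB and ipk are essential, a large fall in their expression kills the recombinant, and a dispensable target appears indispensable. In *P. aeruginosa*, the same locus is known to yield to a forward cassette but not to a reversed one or to in-frame deletion. This evidence is qualitative, and both promoter rescue and transfer to *P. putida* are inferences.

Counterselect in the presence of gentamicin, then verify loss of the vector and every intact target copy. Measure both downstream transcripts against wild type. Because the neighbors also influence the envelope, assign a shape defect to lbcA only when lbcA alone complements it.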